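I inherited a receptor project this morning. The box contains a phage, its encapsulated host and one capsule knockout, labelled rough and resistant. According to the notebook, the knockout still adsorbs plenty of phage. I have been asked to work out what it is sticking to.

I cannot equate rough with bare. Even wcaJ knockouts may keep large polysaccharide and bind most phage within an hour, while other rough mutants scarcely bind. Reports vary, so I will check ours.

I need a different capsule mutant alongside it. I will run polysaccharide from equal numbers of parent and mutant cells on 12% SDS-PAGE with alcian blue, then compare the mutants' adsorption at 10 and 60 minutes, using matched densities and cell-free controls. If binding follows large polymer, that is my first suspect. If it persists without polymer, I will pursue another receptor.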